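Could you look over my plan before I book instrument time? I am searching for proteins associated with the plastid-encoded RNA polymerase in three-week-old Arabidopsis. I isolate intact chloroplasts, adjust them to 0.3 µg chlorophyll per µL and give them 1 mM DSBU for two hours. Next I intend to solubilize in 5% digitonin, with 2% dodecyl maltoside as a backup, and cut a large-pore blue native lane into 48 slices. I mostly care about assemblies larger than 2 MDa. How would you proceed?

Keep your cross-linking, but replace both detergents with SDS. After DSBU, even 5% digitonin leaves much of the material unextracted, and your backup mostly releases things smaller than you want. You can afford a harsh detergent because linked subunits are now covalently joined.

1. Add one volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
2. Wait 20 minutes at room temperature, then spin at 20,000 × g for two minutes.
3. Load 20 µg chlorophyll equivalents without Coomassie.
4. Use dye-free cathode buffer with 0.1% SDS. Ramp to 100 V over 45 minutes, then to 460 V over 18 hours.
5. Run SDS-extracted chloroplasts without DSBU alongside, to see which signals depend on linking.

Your polymerase may appear at several times its familiar size of roughly 1 MDa. That could mean either fuller extraction or altered migration, so it does not prove extra partners. Check that the known subunits cluster, and look for interprotein cross-links to your candidates.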